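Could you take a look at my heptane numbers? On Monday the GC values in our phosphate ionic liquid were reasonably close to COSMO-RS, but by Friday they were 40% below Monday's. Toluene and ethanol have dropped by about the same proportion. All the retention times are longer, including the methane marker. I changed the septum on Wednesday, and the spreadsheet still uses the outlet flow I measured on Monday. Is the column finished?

The column is probably fine. My bet is that the new septum leaks, reducing the column flow. That delays everything, including methane, and using Monday's flow then inflates the retention volumes and lowers every activity coefficient proportionally. Losing ionic liquid would shorten solute retention.

Measure the outlet flow before touching anything. About 60% of Monday's would explain the whole drop. Check the septum and inlet fittings with an electronic leak detector, reseat or replace the septum, and rerun heptane with fresh flow and pressure readings. If nothing leaks, check the flow setting and look for septum fragments blocking the inlet.

If retention relative to methane is unchanged, the stationary phase is intact. Repeat the runs since Wednesday, as the leak may have varied, and measure the flow daily.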